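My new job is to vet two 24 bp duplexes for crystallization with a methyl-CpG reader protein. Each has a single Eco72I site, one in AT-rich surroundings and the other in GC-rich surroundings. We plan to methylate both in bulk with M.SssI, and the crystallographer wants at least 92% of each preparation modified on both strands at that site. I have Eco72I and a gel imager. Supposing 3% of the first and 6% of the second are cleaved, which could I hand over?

At face value both would pass, but that assumes every unfinished molecule gets cleaved. For duplexes this short, 1.8 units of Eco72I per pmol for 16 hours at 37 °C removes all unmethylated DNA and hardly touches fully methylated DNA, yet cleaves only part of the DNA with one methylated strand. It happens with the methyl group on either side. Purifying the surviving band wouldn't rescue me, because hemimethylated molecules would come along too.

What I most need is the fraction of those molecules that my digest reveals.

1. I'll anneal synthetic strands to make unmodified, upper-strand, lower-strand and doubly methylated controls. Two flanking contexts means eight duplexes.

2. I'll digest each set under the conditions above, together with an aliquot of the matching preparation and its untreated starting DNA. Everything goes on an 8 M urea, 20% polyacrylamide gel. If any unmodified DNA remains whole, I'll repeat the digest.

3. For each context I'll measure h, the cleaved fraction of the hemimethylated controls, at the same units per site and time as the preparation. Somewhere near half is likely, but I need my own number. Before switching to our quicker native gels, I'd run the controls both ways, since a urea gel leaves open whether one strand or both were broken. Cleavage seen only in urea would commit me to urea.

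4. If the duplexes have usable MspJI sites, I'll treat another aliquot at 0.45 units per pmol. Cleavage would back up the presence of methylation without vouching for both strands.

5. I'll interpret each cleaved fraction as C ≈ N + hH, N being unmethylated and H hemimethylated. That puts the substandard share between C and C/h.

If h happened to be 0.5 in both contexts, the first preparation would be 3% to 6% substandard and the second 6% to 12%. My allowance is 8%, and the whole range has to fit inside it. On those numbers I would hand over the AT-rich duplex and give the GC-rich one another round of M.SssI.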